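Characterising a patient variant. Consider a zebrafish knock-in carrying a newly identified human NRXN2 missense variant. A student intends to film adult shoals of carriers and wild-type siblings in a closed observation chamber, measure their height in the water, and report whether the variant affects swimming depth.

The chamber alone could make a damaging variant look harmless. Enclosure reduces or erases even severe bottom-dwelling in nrxn2 mutants, without evidently changing wild types. It also brings out surface-dwelling in nrxn1 mutants, so open recording alone has its own blind spot.

Film both genotypes exposed and enclosed, keeping tank and water depth identical and starting with about four fresh shoals per combination. Score all three thirds of the water column, and compare the genotype gap between settings. Report this variant's depth as normal only if shoal-level confidence intervals exclude a meaningful difference in both.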